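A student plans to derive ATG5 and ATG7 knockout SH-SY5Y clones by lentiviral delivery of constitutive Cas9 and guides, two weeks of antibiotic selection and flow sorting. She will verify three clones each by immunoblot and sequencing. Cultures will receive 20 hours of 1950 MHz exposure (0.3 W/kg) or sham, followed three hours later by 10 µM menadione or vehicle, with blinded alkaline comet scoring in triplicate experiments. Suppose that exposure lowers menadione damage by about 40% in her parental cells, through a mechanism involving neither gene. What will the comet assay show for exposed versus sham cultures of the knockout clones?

Let's start with what these cells go through besides losing a gene. The lentivirus integrates, the antibiotic kills untransduced cells, the sorter briefly stresses the survivors, and Cas9 stays on. Could any of that abolish protection? It would need to disable the response lastingly, across independent clones. Selection and sorting stresses should fade during the weeks of expansion, and integration sites differ between clones. Cas9 largely stops cutting once its target is mutated, and an occasional off-target break is far below what a comet detects. We therefore have little reason to expect a general loss, although a non-targeting guide line would be a useful comparator.

Next we have the cloning itself. SH-SY5Y is a mixed population, so individual clones may differ in menadione sensitivity or in how strongly they respond. That could give us an odd clone, but it is unlikely to erase protection in all six. Each clone is also compared with its own sham, which shares its whole history.

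Finally, we should ask what losing autophagy does to the challenge. Damaged mitochondria can accumulate and increase oxidative damage, while accumulated p62 can activate NRF2 and improve quinone detoxification. The absolute menadione signal could therefore move either way. To hide a 40% reduction, though, it would have to fall almost to the vehicle level or saturate the assay. A moderate shift is more likely, and her sham cultures with and without menadione will show whether she still has a usable range.

So we expect exposed ATG5 and ATG7 knockout cultures to show less menadione-induced tail DNA than their matched shams, by roughly the same 40% as the parental cells, with some variation between clones. Vehicle-treated cultures should show little or no difference between exposure and sham. Since the mechanism needs neither gene, the protection should persist.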